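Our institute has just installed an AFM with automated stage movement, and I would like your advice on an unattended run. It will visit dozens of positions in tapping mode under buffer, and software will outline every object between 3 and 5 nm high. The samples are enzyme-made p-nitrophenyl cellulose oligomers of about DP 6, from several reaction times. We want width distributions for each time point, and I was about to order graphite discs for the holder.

Order mica discs, and use them for every time point. Automation does not change how the sample behaves on its support. Graphite yields soft, circular features with tracking artefacts, and because they fall within your height window, the software would accept them as readily as the rigid sheets found on mica. You would collect many precise but unreliable widths.

Load each freshly cleaved, untreated square centimetre with 60 µL of aqueous suspension at 4 mg/mL. Give it 16 hours to dry in room air, wash with deionised water, and chase off drops with carbon dioxide. Ring it with a hydrophobic barrier, let that harden, and cover with 220 µL of 50 mM sodium acetate, pH 5.0. Nobody should assume that dilute, wet adsorption is equivalent, as it remains untested.

Fit a probe near 0.25 N/m and 5 nm radius, keep the force low, and have the software reject overlapping particles. Since this advice rests on limited observations, rescan a few fields by hand first. Label the distributions as those of dried, rehydrated sheets on mica.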